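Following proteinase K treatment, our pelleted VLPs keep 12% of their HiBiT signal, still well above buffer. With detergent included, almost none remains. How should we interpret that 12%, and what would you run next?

That 12% may be membrane-enclosed cargo, since detergent makes it digestible, but buffer is the wrong baseline. Untagged MMLV/VSV-G particles can give lytic signal themselves. The source is uncertain, but if internal, it would mimic protected cargo. The rest was probably external or in damaged particles. Protection also doesn't distinguish VLPs from extracellular vesicles, so I'd run these next:

1. Digest about three independent untagged preps alongside yours, matched for capsid input. Subtract their protected signal, and trust the remainder only if it exceeds three of their standard deviations.
2. Repeat with a 15, 30 and 60 minute digest. A plateau supports a protected pool. Stop with 1 to 2 mM fresh PMSF before lysis, and spike HiBiT control protein into a stopped sample, because surviving protease destroys cargo and LgBiT, underestimating protection.
3. Process a prep made without Gag, including any Gag fusion, in parallel. Much lower absolute protected signal supports real packaging, provided step 1 holds.
4. Blot the digests for cargo and capsid. If capsid mostly disappears too, try fresh, gently pelleted particles.

If the no-Gag signal is similar, check whether cargo tracks with capsid on an iodixanol gradient.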